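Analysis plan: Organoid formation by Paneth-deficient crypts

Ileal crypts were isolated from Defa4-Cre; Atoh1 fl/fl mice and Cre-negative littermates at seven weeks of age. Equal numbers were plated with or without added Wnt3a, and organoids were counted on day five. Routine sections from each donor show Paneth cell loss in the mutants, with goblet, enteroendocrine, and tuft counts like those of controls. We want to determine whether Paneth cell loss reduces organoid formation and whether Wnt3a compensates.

We will analyze the mutants as a Paneth ablation model. That interpretation becomes unsafe in older mice of this cross, which can lose secretory lineages broadly in the small intestine while retaining them in the colon. Our donors were seven weeks old, and their own sections show the other lineages intact, so the standard comparison applies.

For each well, formation efficiency will be calculated as the number of organoids on day five divided by the number of crypts plated, multiplied by 100. Replicate wells will be averaged to give one value per mouse and medium, because the mouse is the biological replicate.

We will fit a mixed model with genotype, medium, and their interaction as fixed effects, and mouse as a random effect. The genotype contrast without Wnt3a will estimate the effect of Paneth cell loss. The interaction will test whether supplementation narrows that difference. Both estimates will be reported with 95% confidence intervals and individual mouse values, and conclusions will be stated for Paneth-deficient crypts from young adult ileum.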